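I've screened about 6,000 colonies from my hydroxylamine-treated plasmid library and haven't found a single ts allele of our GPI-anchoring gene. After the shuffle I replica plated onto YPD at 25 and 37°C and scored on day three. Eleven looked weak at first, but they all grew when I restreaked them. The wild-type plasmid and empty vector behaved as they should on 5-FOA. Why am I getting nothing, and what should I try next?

My best bet is that the library is too lightly mutagenized. Hydroxylamine treatments vary a lot, and your controls show that the shuffle works but say nothing about mutation rate. The quickest check is to replica plate a few hundred unshuffled transformants onto 5-FOA at 25°C and count those that fail to grow. A few percent should carry nulls. If it's well below 1%, the library is the problem, since ts alleles are considerably rarer than nulls.

If you have plenty of nulls, suspect the mutational spectrum. Hydroxylamine makes only C to T and G to A changes, and your gene may have few ts alleles within reach. Either way, I'd switch to error-prone PCR. Amplify the ORF with Taq for 25 to 30 cycles, trying 0, 0.05 and 0.15 mM MnCl2, and cotransform with gapped vector sharing at least 50 bp at each end. Pilot each pool, choose one giving roughly 10 to 30% nulls, and screen 5,000 to 10,000 colonies. If you prefer to stay with hydroxylamine, make it fresh and run a time course, using the same null test to choose the dose.

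The other possibility is that the screen hides partial defects. Excess protein can rescue a weak allele, so use a CEN vector with the native promoter. Heavy replicas also look healthy after only a few divisions, especially by day three. Print lightly, score on days one and two, and replicate the hot plate again onto a fresh warm one. Include a known ts strain, check the temperature at plate level, and add 38°C if your wild type tolerates it. Print a 35°C plate too, and keep colonies that fail at any of the warm temperatures. Some boi1 alleles fail at 35°C yet grow at 37°C, possibly because heat changes membrane lipids in a way that compensates. That may not apply to your gene, but the extra plate is cheap insurance.

Before discarding the eleven, spot dilutions beside the wild type at 25, 35, 37 and 38°C, with and without calcofluor white at about 5 to 20 µg/ml, since GPI defects weaken the wall. Retransform any promising plasmid to confirm it. If PCR also yields nothing, use promoter shutoff, or an auxin degron if the protein has a cytosolic terminus you can tag.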